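It would be hasty to call E. coli K-12 an empty host for foreign sugar chains just because it makes no O-antigen, a surface sugar. Its leftover O-antigen genes can leave most of a carrier protein without the intended sugars, possibly by competing for precursors.

A viral mutant and its repaired control can mislead too. Both may be correct at the target gene yet differ elsewhere after repeated passage, so unrelated mutations get credited to the edit. Each stock brings more than its label says.

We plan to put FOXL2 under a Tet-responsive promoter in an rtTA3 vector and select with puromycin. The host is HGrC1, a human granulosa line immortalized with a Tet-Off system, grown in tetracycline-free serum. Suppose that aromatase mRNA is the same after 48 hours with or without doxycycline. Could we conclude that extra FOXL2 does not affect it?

This design also treats a stock with a history as blank, and whatever remains from that history can act during the experiment. Here the remnant is tTA, the Tet-Off activator. The bacterial leftovers hinder an introduced pathway, whereas this one switches it on. Both cultures would contain extra FOXL2, so a real effect could be dismissed.

In HGrC1, tTA drives Tet-responsive promoters without doxycycline, even when the vector encodes rtTA3. The drug probably just exchanges one activator for the other. Before interpreting the result:

1. Give parental cells a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses indicates tTA.
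2. Measure transgene RNA against a reference at 0, 24 and 48 hours, with and without drug, and inspect the baseline before normalizing.
3. If it starts high, treat the vector as constitutive, and compare several clones with identically selected controls expressing only a fluorescent protein.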